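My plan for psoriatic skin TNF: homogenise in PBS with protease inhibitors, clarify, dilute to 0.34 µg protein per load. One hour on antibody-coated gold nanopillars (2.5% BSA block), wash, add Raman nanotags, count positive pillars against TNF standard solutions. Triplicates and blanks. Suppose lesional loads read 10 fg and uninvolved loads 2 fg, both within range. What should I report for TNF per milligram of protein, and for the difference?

The step that most shapes your number is the PBS extraction. Without detergent, much of the transmembrane TNF will leave with the pellet, and any metalloprotease inhibitor will limit its shedding. You are therefore measuring extractable TNF. That matters for a claim about total tissue content, but it is a sound basis for comparing identically prepared extracts.

The other concern is that lysate and standards behave differently. Tubes can adsorb dilute TNF from carrier-free standards, while soluble receptors or residual inhibitors could reduce capture from lysate. Your loads are dilute and protein-matched, and the BSA block limits sticking on the chip. These effects could shift the absolute values, but erasing the contrast would require fivefold different recovery between the extracts, which is unlikely. Carrier protein in the standards and a spike into each extract would cover this.

Dividing by 0.34 µg, report about 29 pg/mg for lesional skin and 5.9 pg/mg for uninvolved skin. That is fivefold higher in the lesion, a difference of about 24 pg/mg. Describe it as PBS-extractable, immunoreactive TNF per milligram of clarified extract protein. No further dilution correction is needed, because TNF and protein refer to the same load.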